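Faced with sparsely stained neurons, a microscopist might reasonably assume that the stain needs more heat. With thawed, unfixed human brain in Golgi-Cox solution, heat makes matters worse. The tissue's own enzymes destroy the cells, probably before the metal salts can reach and reveal them.

Even cold is no guarantee. Refrigerate cattle blood for a working day and its neutrophils, short-lived immune cells, are already dying and responding more feebly. Specimens have their own chemistry, which runs on until something stops it. Purified proteins can be just as restless.

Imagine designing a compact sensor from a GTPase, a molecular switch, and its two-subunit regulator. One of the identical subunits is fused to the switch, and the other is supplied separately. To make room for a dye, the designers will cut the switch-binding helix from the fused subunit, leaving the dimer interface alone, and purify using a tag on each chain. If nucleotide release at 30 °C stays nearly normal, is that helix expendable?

Purification, like drawing blood, marks the start of a wait. Without the helix gripping the switch, the complex can come apart, and the liberated subunits pair into ordinary, fully equipped regulators. These may work the switch in the mutant's place. Dying cells lower a signal, but this deterioration could prop one up, endorsing a sensor that has fallen to pieces.

The helix can be called expendable only if the trimmed complex holds together during the test. The designers should gel-filter it cold, assay promptly, and weigh its particles by size exclusion with multiangle light scattering, in assay buffer at 30 °C. They need to see one species of the intended mass, with no free regulator or double-sized assemblies.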